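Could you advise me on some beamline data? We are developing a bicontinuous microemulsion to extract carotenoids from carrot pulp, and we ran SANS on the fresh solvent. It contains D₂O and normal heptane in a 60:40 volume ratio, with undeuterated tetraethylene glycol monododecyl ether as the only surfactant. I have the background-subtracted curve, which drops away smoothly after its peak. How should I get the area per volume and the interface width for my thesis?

You can follow the standard route. I would be wary if your film contained bulky hydrogenous sugar groups, since extra scattering at large q can then exaggerate area and disguise roughness. Your only surfactant is an ethoxylate, so that complication is absent.

Obtain K and t by fitting Kq⁻⁴exp(−q²t²) to the high-q intensity, over the range where q⁴exp(q²t²)I is level. Compute the invariant Q = ∫q²I dq. With your oil fraction of 0.4, the area is S/V = 0.24πK/Q. Both S/V and the roughness t can go into your thesis as normal Porod results.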